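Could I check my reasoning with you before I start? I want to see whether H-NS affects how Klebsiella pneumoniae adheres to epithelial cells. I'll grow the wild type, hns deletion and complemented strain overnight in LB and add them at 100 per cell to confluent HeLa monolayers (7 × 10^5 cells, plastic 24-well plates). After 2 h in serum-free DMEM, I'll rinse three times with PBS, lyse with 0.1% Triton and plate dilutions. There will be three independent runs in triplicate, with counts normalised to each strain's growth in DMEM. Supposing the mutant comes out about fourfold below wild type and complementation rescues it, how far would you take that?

The surface I'd think about first is the plastic, because Klebsiella binds it through type 3 fimbriae, which H-NS influences. However, a confluent monolayer covers the floor, leaving mainly the walls, and two hours followed by three rinses allows little biofilm to accumulate. For plastic alone to create a fourfold difference, it would have to supply at least three quarters of your recovered wild-type count. That is unlikely if the monolayers are still intact after washing, which you can see under the microscope.

Triton could also mislead you if it killed the mutant selectively, since complementation would rescue that too. But it would have to kill about 75% of the mutant, and Klebsiella's outer membrane normally tolerates brief exposure to 0.1% well. Slower growth is a more plausible consequence of deleting hns, and your DMEM normalisation addresses it.

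I'd take the result as good evidence that H-NS promotes adherence to HeLa cells under these conditions, with the rescue tying the defect to hns. I'd stop short of naming an adhesin or claiming an effect on colonisation. H-NS regulates many genes, so the effect could well be indirect, for example through extra capsule masking adhesins.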